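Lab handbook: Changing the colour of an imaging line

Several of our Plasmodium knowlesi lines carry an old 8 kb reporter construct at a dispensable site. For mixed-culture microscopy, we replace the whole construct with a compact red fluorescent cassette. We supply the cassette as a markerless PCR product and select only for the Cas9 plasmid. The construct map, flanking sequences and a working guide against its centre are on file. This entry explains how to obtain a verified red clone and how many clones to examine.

1. Start with the single central guide, checking that each arm lies within 5 kb of the cut and that the new cassette lacks the target. Cutting at both ends seems natural but is probably unnecessary. Plasmodium lacks canonical end joining, which likely explains why even infrequent donor repair accounts for many survivors.

2. Make each homology arm at least 800 bp long. This choice matters most. Near the 5 kb limit, expect about half the recovered parasites to be edited, roughly four times the share with 400 bp arms. Extend short arms before considering another guide.

3. Fuse the arms to the cassette one at a time with nested primers. PCR yield falls with length, so build a plasmid if the donor exceeds about 6 kb.

4. Allow two to three weeks after transfection to reach 1% parasitaemia. Recovery takes longer than the 9-12 days usual for long arms beside a cut, and a slow culture can still be well edited.

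5. After recovery, count red parasites as a fraction, p, of all parasites. Earlier fluorescence includes unintegrated donor. A junction PCR band cannot replace this count, because very rare events can produce one.

6. Screen at least ln(0.05)/ln(1 − p) clones, rounding up, for a 95% chance of at least one positive. This gives five clones at p = 0.5 and nine at p = 0.3. If about half are red, 8-12 should provide spares.

7. Verify both junctions and the absence of the old construct in each clone you keep, since parental parasites commonly persist in the bulk culture.

The expected fractions have a narrow evidence base, so repeat step 5 for every line. A cassette that slows growth will probably be rarer and may need earlier cloning. Do not assume these figures hold beyond 5 kb or in P. falciparum.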